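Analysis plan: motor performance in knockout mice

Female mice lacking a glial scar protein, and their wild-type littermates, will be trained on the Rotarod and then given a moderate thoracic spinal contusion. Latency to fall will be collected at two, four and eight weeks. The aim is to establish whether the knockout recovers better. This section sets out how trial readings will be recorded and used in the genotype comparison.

Some trained male Wistar rats stop grasping the rod after severe thoracic contusion, so their zeros look like failed attempts. We do not assume that female mice with milder injuries do this, but we will check.

An attempt is defined now as a forepaw grasp, with two retries permitted. A scorer blind to genotype will record it from video, separately from latency. Mice that try and fall instantly score 0 s and remain included. If nearly all mice attempt, plain latency will suffice.

We will report non-attempts by genotype and week, run the comparison with and without their zeros, and state whether the conclusion differs. Such zeros could dilute a genotype effect if mice are declining, whereas removing them would inflate recovery if mice are incapable.

Non-graspers will be compared with mice that stay on for same-week open-field locomotor score, weight, pain signs and cage-lid grip. Only good retries, or similarity on all four, will lead us to try coding persistent non-attempts as missing. Failing that, the primary analysis will retain every zero.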